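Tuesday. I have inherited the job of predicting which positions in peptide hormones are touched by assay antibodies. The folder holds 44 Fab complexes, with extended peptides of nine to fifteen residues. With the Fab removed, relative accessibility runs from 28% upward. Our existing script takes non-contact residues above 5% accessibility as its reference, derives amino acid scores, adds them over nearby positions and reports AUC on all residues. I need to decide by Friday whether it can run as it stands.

My first question is what that cutoff throws away. On folded proteins it would remove the core from the background. Summed log-odds owe much of their all-residue performance to the difference between core and surface composition, and I could not count on a separate accessibility term to win it all back.

But the lowest accessibility here is 28%. These peptides have no core, and a 5% cutoff excludes nothing. The table will be identical with or without it, so I have no reason to change the script or run two versions.

I'll label contacts at 4 Å, keep related hormones in the same fold and down-weight duplicates. Within each training fold, I'll add pseudocounts, take the log of each amino acid's contact frequency divided by its non-contact frequency, and tune the summing radius. Then I'll calculate AUC for each held-out peptide and average within families. With so few residues the estimates may be noisy, so I'll show the spread between families. The run can start today.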